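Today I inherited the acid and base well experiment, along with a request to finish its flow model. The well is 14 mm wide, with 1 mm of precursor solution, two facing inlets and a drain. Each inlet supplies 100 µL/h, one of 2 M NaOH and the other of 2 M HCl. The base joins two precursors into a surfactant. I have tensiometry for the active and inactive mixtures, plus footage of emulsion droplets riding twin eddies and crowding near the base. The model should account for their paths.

Before fitting a Marangoni model, I need to know which movements require the surfactant. These feeds could make twin eddies unaided, and a fit would quietly absorb that into a tension gradient.

I will start with rough speeds, using depth h, width L, viscosity μ, feed rate Q and gravity g. Pumping gives Q/(hL), about 2 µm/s. Buoyancy gives Δρgh³/(48μL), about 0.7 mm/s for the undiluted feeds, whose densities differ by roughly 50 kg/m³. A tension difference gives Δγh/(4μL), but my tensiometry supplies only an upper bound on Δγ. Buoyancy therefore stays in contention. I won't dismiss it on direction, since the simple prediction of surface flow toward the denser feed may fail in a drained well with two heavy inflows.

Then come the controls, all at the present depth and feed rate.

1. I will omit one precursor, then the other, with acid and base still running. This matters most, because anything surviving both omissions does not need the product.
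2. I will exchange the inlets to see whether the pattern moves with the solutions.
3. I will substitute water for each feed, then for both. Water alone may give lobes, and it removes chemistry and density contrast together, so this cannot separate them.

Every run gets two scores. Circulation comes from particle image velocimetry averaged over about two minutes. Clustering comes from noting where droplets assemble and break apart. If omission preserves the eddies but abolishes crowding, the model needs feed-driven transport plus surfactant-dependent clustering. I will compare speeds too, in case the surfactant adds some flow, and treat any brief start-up surge separately, since that could really be surfactant-driven.

Last, I will match the densities of bath and feeds, or reverse the contrast, using an additive with little surface activity. Buoyant flow should weaken or reverse. Until then buoyancy is only plausible, because the omissions leave neutralisation heat, salt gradients and emulsifier in place.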